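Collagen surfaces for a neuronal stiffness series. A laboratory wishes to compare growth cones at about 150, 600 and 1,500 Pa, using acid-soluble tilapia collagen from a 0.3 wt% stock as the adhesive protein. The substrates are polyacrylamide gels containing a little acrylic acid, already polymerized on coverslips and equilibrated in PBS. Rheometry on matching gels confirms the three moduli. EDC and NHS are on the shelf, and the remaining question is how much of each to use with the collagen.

The choice depends on what carries the load. When dissolved tilapia collagen must itself become the gel, its crosslinks determine the modulus, and NHS:EDC ratios of 0.5–1 make that modulus awkward to tune. One then works at 0.1, with roughly 22–100 mM EDC and no neutralizing buffer. Here the polyacrylamide has already fixed the stiffness. The reagents merely attach protein to it, so standard two-step coupling at a ratio of 0.5 is appropriate.

First, soak the coverslips for 20 minutes in 0.1 M MES at pH 6.0, changing the buffer once. Mild acidity favors activation of the acrylic acid's carboxyl groups.

Second, prepare 100 mM EDC and 50 mM NHS by adding 192 mg of EDC hydrochloride and 58 mg of NHS to 10 mL of that buffer. Cover the gels immediately and leave them for 20 minutes at room temperature. Every stiffness receives the same mixture.

Third, rinse twice, quickly, with cold MES. This removes free EDC that would otherwise link collagen molecules to each other. Avoid delay, because the activated groups gradually hydrolyze.

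Fourth, dilute the collagen thirtyfold, to about 0.1 mg/mL, in cold 50 mM HEPES at pH 7.5. Apply it at once and incubate overnight at 4 °C. The higher pH lets the protein's amines react, while the cold slows fibril formation.

Fifth, quench remaining esters with 100 mM glycine in PBS for 30 minutes. Wash three times in sterile PBS and equilibrate in culture medium before seeding. Use aseptic technique throughout, and never let the gels dry.

Finally, immunostain a spare gel of each stiffness with an antibody that recognizes fish collagen, since unequal coating could be confused with a mechanical effect. Measure a coated set as well. A thin protein layer should leave the bulk moduli close to their starting values.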